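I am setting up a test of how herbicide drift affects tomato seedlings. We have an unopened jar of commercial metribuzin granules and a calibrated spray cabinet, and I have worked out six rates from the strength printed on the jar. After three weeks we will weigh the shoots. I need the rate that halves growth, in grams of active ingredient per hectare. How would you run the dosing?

Have three portions of the granules assayed by validated chromatography first, and recalculate your weighings from the result. Content can miss the label by a quarter or more, shifting your endpoint in a way that cabinet calibration cannot detect. Evidence on how common this is remains thin, so check your own jar. Then analyse each stirred solution, sampled at loading, and weigh deposits before, during and after spraying. Fit shoot mass against the delivered rate: g/ha = measured concentration (g/L) × measured deposit (L/ha).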